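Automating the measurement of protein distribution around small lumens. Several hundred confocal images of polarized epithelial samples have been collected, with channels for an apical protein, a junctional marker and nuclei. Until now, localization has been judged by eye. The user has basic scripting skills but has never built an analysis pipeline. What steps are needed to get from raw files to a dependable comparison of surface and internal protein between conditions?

Define each lumen independently of the protein being measured, then calculate the fraction of signal at its surface. CellProfiler suits a first pipeline, while Python with scikit-image is more flexible for 3D stacks.

1. Import raw files with Bio-Formats, preserving calibration, and tabulate condition, replicate and acquisition settings.
2. Choose about twenty images spanning all conditions for development, and set exclusion rules for saturation and poor focus.
3. Locate lumens from the junctional channel, using nuclei to help assign cells. Junctions only mark the edges of the apical surface, so if thresholding fails, try ilastik or blinded manual outlines.
4. Define a surface band, initially about 0.5 µm wide, and an internal band extending about 2 µm into the cells.
5. Subtract background and divide surface signal by the sum of both bands. Record total intensity and lumen size too, since dilation can shift the ratio.
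6. Validate on fresh images against blinded annotations and, ideally, a known internalization control. Check that modest changes in band width preserve the conclusion.
7. Freeze the settings, run the batch and inspect saved mask overlays.
8. Compare conditions using biological replicates as n.

Vesicles within roughly 250 nm of the membrane will count as surface, so confirm small shifts by super-resolution imaging or surface labeling.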